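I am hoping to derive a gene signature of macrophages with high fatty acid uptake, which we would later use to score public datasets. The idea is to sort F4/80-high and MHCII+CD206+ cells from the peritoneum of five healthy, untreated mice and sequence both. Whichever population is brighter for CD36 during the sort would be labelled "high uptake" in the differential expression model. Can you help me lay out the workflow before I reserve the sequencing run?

The labels matter more than anything else in this workflow, and CD36 would swap them. F4/80-high residents are the brighter population in untreated mice, but MHCII+CD206+ cells take up more of the fatty acid probe BODIPY C16 ex vivo. Every fold change would have the wrong sign, and so would the scores built on them. Assign the labels from a functional measurement on the same lavages.

1. Keep the five mice separate. Remove two portions of cells from each, ideally a million apiece, and leave the remainder on ice for sorting.

2. Rinse both portions in pre-warmed RPMI. Put one in 200 µl RPMI with 0.5 mM BSA and 5 µM BODIPY C16, and the other in the same medium lacking the probe.

3. After 20 minutes at 37 °C, give them two washes in cold PBS supplemented with 2% FBS and 2 mM BSA.

4. Add a viability dye and antibodies to F4/80, MHCII and CD206, then read the tubes as soon as staining is finished.

5. Take each population's probe-free signal away from its signal with the probe. Compare the corrected values mouse by mouse, and label the higher population "high uptake". Expect this to be the MHCII+CD206+ cells.

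6. Sort both populations from the reserved cells with matching gates. Cold staining is fine for this, and it spares your RNA samples the warm incubation.

7. Sequence them and fit a model with terms for mouse and population, so that the comparison remains paired.

8. Describe the resulting genes as features of the higher-uptake subset. A difference between these populations does not by itself make a gene a predictor of uptake, and that includes metabolic genes such as Cpt1a.

9. Set the contrast as the population with higher measured uptake minus the other, and build your candidate signature from the genes that come out positive.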